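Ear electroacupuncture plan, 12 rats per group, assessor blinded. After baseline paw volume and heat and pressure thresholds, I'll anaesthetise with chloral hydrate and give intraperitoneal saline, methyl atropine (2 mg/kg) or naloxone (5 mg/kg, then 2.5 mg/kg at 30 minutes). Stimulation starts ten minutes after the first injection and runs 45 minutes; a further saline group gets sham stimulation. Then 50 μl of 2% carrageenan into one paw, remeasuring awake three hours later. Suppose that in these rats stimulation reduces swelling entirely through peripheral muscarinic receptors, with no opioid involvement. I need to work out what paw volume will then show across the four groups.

I'll start from what each drug can reach. Methyl atropine blocks peripheral muscarinic receptors while largely staying out of the brain, so it sits directly on the assumed pathway. Naloxone blocks opioid receptors, which by assumption contribute nothing to the reduction in swelling.

My first concern is timing, because carrageenan goes in about 55 minutes after the first injection and I measure three hours later. Could methyl atropine wear off and let the protection through? That would require the muscarinic signal to outlast the blockade and then act strongly enough to reduce established swelling. But 2 mg/kg is a large dose for such a potent antagonist, and it should cover both stimulation and the early development of oedema. I'd expect little escape. Naloxone is shorter lived, but its decline can't matter to a pathway that doesn't use opioids.

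I also wonder about effects on swelling independent of stimulation. Chloral hydrate can irritate the peritoneum and alter circulation, but all four groups receive it, so it should shift their common baseline. The antagonists have no sham groups of their own, so I couldn't formally exclude direct effects. Still, to change the pattern, either would have to alter oedema by about as much as stimulation does, and I have no good reason to expect that at these doses.

So I expect all four groups to swell above baseline, falling into two pairs. Saline with sham stimulation should show the full increase in paw volume, and methyl atropine with stimulation should be about the same, because the protection is blocked. Saline with stimulation should show a smaller increase, and naloxone with stimulation should be similarly reduced. The assumption doesn't fix the size of that gap, and the heat and pressure thresholds needn't follow the same pattern, since analgesia could involve opioids even when the reduction in swelling doesn't.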